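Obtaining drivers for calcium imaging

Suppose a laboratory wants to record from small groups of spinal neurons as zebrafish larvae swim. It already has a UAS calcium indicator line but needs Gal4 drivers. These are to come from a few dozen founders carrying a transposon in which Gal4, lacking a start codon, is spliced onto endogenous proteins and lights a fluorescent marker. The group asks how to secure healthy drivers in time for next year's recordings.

The recordings depend on recovering drivers at all, so the trap should use Gal4-VP16. Choosing milder Gal4-FF to protect the neurons can leave a screen this small empty, probably because weak fusions at endogenous levels go undetected. Gal4-VP16 fusions, meanwhile, have shown no obvious toxicity. Because support comes from one backbone, test any weaker activator beside Gal4-VP16 before rearing founders. Inject about 25 pg of plasmid with and without 25 pg of transposase mRNA, then image identically at three days. Require dark controls, reject a dimmer construct, and raise the brightest 20–30%.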